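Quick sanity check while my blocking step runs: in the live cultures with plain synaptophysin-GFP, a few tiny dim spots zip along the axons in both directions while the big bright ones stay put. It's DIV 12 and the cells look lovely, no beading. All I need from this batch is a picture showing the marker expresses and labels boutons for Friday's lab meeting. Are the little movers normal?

Yes, they're normal. The little movers are almost certainly transport packets carrying synaptophysin-GFP along the axon, and traffic in both directions is expected at DIV 12. The big stationary spots are vesicle clusters at boutons, which are brighter because they hold many more vesicles.

For Friday, pick a moderately expressing axon with well-separated puncta and set the exposure so the boutons aren't saturated. A single short exposure with a scale bar will show what you need, and the dim movers will barely register.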